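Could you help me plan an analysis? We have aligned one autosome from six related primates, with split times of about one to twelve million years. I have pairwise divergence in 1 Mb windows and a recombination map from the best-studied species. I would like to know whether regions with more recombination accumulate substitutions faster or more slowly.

Most people would correlate across the whole chromosome, but fast-diverging, highly recombining ends can conceal an opposite interior relationship. Removing them can reverse the sign.

Plot divergence by position. If the ends curve upward, calculate each pair's divergence–recombination covariance for the whole chromosome and its middle half, varying the cutoff. Plot both against split time and report both. An increasingly negative interior covariance indicates slower substitution where recombination is higher, consistent with more efficient purifying selection. Findings differ between labs, so check this on each chromosome you study.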